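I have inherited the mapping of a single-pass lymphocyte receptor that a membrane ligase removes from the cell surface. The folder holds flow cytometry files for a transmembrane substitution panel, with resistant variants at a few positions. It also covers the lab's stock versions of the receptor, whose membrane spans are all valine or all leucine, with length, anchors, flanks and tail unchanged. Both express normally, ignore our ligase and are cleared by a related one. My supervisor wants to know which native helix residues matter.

Most people would start by ranking the resistant variants and plotting their positions on a helical wheel, and that is what I will do. I would hesitate if point mutants were the only evidence that the helix mattered, because substitutions can obstruct a ligase that would be content with a featureless span. Our stock constructs settle that concern. Two plain helices reach the surface and respond to another ligase, yet neither supports ours. I have good grounds to look for required residues.

First I will extract geometric mean staining for every variant with the ligase, P, and without it, M, along with the receptor-negative background, B. My susceptibility score will be 1 − (log P − log B)/(log M − log B). I will compare the scores with wild type and a resistant tail truncation, setting aside variants that barely reach the surface.

Next I will rank positions by their nonpolar and weakly polar substitutions, since a charge in the membrane can upset too many things to be informative. My best candidates will be positions where nearly every such change weakens downregulation. On the wheel, I will look for supporting effects three, four and seven residues away, which would place them on a common face. An isolated hit with one particular side chain will get little weight.

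I will also cover several juxtamembrane residues on each side, because needing the helix does not rule out needing its flanks.

Then I will retest the leading variants individually and put the candidate native residues back into the valine construct, alone and together. A single residue may restore only a small part of the response, so I need enough repeats to see a modest shift.

I can report the positions that hold up as sequence determinants of downregulation. Whether they physically touch the ligase is beyond what staining can tell me.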